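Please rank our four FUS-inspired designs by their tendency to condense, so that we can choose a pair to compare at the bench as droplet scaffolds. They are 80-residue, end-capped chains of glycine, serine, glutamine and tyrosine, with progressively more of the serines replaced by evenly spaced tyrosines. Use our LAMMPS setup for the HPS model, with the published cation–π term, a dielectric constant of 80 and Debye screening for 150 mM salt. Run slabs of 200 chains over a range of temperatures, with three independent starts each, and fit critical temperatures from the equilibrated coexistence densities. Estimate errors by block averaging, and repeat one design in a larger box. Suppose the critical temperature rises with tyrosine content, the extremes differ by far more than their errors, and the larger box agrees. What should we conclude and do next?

The trend is what I would expect this model to produce. HPS makes tyrosine larger and stickier than serine, so replacing one with the other at fixed length almost has to raise the critical temperature. The simulations put a size on that effect within the model, but they are not independent evidence that tyrosine drives condensation.

Could the cation–π term be exaggerating the differences? These chains contain no arginine or lysine, so it has no pairs to act on. With capped ends and no charged residues, the dielectric constant and Debye screening are equally idle. Varying those settings would teach me nothing, and I cannot credit the ranking to cation–π contacts or claim that it is specific to 150 mM salt. It comes from the short-range residue interactions.

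Sampling is not a persuasive worry either. Independent starts and block errors support a gap between the extremes far larger than the noise, and agreement in the larger box makes a size artifact big enough to reverse it unlikely. Neighboring designs remain unresolved wherever their errors overlap.

What I am less sure of is the translation to real material. The model's temperatures are not reliable bench temperatures, and it lacks the directional hydrogen bonding needed to describe fibrils. The richest design might gel or precipitate, while the poorest might stay dissolved at accessible concentrations. More runs of the same model would not settle either possibility, whereas the planned bench comparison will.

I would report that predicted condensation tendency increases with tyrosine content and stop simulating. The lowest- and highest-tyrosine designs should go to the bench as the best-separated pair, to be compared across concentrations in the same buffer and at the same temperature. I expect the tyrosine-rich chain to condense at the lower concentration, and whether it forms liquid droplets will decide its value as a scaffold.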